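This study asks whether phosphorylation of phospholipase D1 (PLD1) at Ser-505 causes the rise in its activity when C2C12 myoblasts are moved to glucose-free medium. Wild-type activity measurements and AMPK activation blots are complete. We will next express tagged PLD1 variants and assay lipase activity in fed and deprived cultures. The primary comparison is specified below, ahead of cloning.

We will compare wild type with S505Q, because glutamine prevents phosphorylation while retaining resting activity. The conventional S505A is reportedly inactive and would fail to respond whatever the phosphate does. That report is thinly documented, so we will assay both, as any untested site would require.

Using fed cultures at equal expression, we will divide each mutant's vector-subtracted activity by wild type's. Only a mutant near one, within replicate variation, advances to the deprivation analysis. A lost response will then support the hypothesis, provided AMPK still activates and PLD1 phosphorylation falls.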